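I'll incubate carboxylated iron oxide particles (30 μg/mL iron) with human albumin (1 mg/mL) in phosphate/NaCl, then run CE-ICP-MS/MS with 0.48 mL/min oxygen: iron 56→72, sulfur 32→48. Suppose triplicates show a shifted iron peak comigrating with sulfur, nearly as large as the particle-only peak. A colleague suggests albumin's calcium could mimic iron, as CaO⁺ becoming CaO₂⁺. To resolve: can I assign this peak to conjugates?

Let's put numbers on the calcium idea, because the masses do fit: calcium-40 plus oxygen passes the first quadrupole at 56, and a second oxygen would take it to 72. Our albumin is about 15 μM. If we allow one or two calcium ions per molecule, with none added in the buffer, we have roughly 15 to 30 μM calcium against about 540 μM iron.

Only a small fraction of that calcium leaves the plasma as CaO⁺. Taking a generous 1%, we get the equivalent of 0.3 μM at most. Even if it picked up oxygen in the cell as efficiently as Fe⁺ does, it would give less than 0.1% of our iron signal. We are trying to explain a peak nearly as large as the particle-only peak, so calcium falls short by roughly a thousandfold. The same budget rules out traces of iron carried by the albumin as the main source.

Next we should ask whether the sulfur could be free albumin that happens to migrate alongside the particles. Albumin is in large excess, so most will remain free, and sulfur overlap alone would be weak evidence. But we also have the iron moving away from its particle-only position with nearly all its signal retained. Albumin at 1 mg/mL barely changes viscosity, while adsorption readily changes particle mobility. Protein on the capillary wall could shift migration times, so we should read the shift against a flow marker and locate free albumin with an albumin-only run. That run also shows directly any calcium contribution at 56→72.

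So yes, we can reasonably assign the shifted iron and sulfur peak, distinct from free albumin, to albumin-particle conjugates. Its area suggests that most of the particles are recovered in that form, and calcium cannot plausibly account for it.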